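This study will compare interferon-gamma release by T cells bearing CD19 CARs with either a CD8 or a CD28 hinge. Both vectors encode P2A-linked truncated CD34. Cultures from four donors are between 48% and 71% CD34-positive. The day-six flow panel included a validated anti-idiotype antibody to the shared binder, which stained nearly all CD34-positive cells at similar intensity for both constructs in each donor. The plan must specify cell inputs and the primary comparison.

Cell inputs will be normalized on CD34. That practice can mislead when the marker is the only evidence of expression, because a construct may produce marker with little CAR. Here, the anti-idiotype stain has detected the receptors themselves at comparable surface levels in the final constructs. A CD3ζ western blot is therefore unnecessary.

Within each donor, the culture with the higher CD34-positive fraction will be diluted with that donor's untransduced cells. The number to add equals the starting cell count multiplied by (higher fraction ÷ lower fraction − 1). Effector-to-target ratios of 4:1, 1:1 and 1:4 will be calculated from CD34-positive counts, with target numbers held constant.

Each condition will be plated in triplicate, alongside untransduced effectors, CD19-negative targets and effectors alone. Supernatants will be collected at 24 hours for ELISA.

The primary outcome will be log interferon-gamma concentration at 1:1. Replicate wells will be averaged, and hinges will be compared as pairs within donors. We will report the geometric mean ratio, its 95% confidence interval and each donor's values.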